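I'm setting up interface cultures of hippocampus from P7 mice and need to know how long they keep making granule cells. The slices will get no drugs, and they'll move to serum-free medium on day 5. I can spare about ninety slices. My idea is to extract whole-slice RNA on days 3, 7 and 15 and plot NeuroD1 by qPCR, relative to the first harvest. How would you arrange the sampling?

Change the target to doublecortin (DCX), and add a harvest on the day you cut. In these cultures, NeuroD1 mRNA stays nearly level for two weeks although granule cell production falls by about nine-tenths in the first. Your plot would suggest that neurogenesis survives. The reason for that flat line is unsettled.

1. Freeze freshly cut slices as day 0. Much of the decline is over by day 3, so starting there would miss it.
2. Take four pools of five slices at each of days 0, 3, 7 and 15.
3. Measure DCX, plus Hes5 if you like, and ribosomal protein S12.
4. Calculate ΔCt as target Ct minus S12 Ct. Relative expression is 2^−(ΔCt − mean day 0 ΔCt).

Expect about half the starting level on day 3 and a quarter later. This understates the loss of new cells, so read only the direction. Normal maturation could contribute, so collect fresh age-matched hippocampus before blaming culture.

Use DCX for this time course, and count newborn cells if you later test a treatment.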